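Enzymes that snip off particular sugars are used to read a sugar chain from its tip. If the chain shrinks, that sugar was there. Yet zebrafish egg chains can end in a galactose pair that resists the usual galactose-removing enzyme, even while ordinary controls digest perfectly. A control vouches only for the form that it contains.

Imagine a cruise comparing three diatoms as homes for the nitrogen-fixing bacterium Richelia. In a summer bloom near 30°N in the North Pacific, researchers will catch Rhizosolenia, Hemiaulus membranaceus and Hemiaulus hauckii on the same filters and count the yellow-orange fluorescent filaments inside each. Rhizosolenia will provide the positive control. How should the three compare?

A test proved on one version of its target is being extended to others, where silence may only mean failure to recognise them. Rhizosolenia is the well-behaved control chain, and H. hauckii can hold the equivalent of the resistant tip. Its Richelia can glow red, for unknown reasons, and be invisible on filters, while those in the other two hosts remain orange. Expect H. hauckii to look like the poorest home, possibly when nearly every cell is inhabited.

A fair comparison needs H. hauckii netted gently and examined alive on glass. Count the cells, squash them slightly and spread their contents. With optics that let red through, look for filaments ending in a specialised cell, the heterocyst, regardless of colour. That gives the share inhabited. For abundance, multiply average heterocysts per diatom by diatoms per litre, counted on the filters.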